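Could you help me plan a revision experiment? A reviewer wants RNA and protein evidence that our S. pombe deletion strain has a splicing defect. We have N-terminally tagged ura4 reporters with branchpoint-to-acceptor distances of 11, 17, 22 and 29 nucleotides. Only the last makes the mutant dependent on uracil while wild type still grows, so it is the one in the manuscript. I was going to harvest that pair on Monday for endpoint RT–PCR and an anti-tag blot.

Harvest all four pairs. Growth takes so little Ura4 that your 29-nucleotide reporter could support wild type yet give almost no spliced band in either strain.

Run both assays across the set, using 11 as your detection control. Feature whichever construct gives a clear wild-type signal and a marked drop in the mutant. That may well be 17 or 22, despite their uninformative plates. Retain 29 for growth, and show the reviewer the full series. If 29 also gives clear wild-type bands, it can serve throughout.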